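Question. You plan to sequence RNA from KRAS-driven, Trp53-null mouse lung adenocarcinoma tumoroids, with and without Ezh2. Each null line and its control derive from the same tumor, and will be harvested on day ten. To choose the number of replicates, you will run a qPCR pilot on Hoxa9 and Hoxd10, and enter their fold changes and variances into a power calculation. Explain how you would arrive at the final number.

Model answer. Variation between tumors is the usual concern, but the paired lines allow baseline differences to be removed in the analysis.

More rests on the two pilot genes, which have been chosen by reputation to represent the whole response. A gene that reacts to the loss of a repressor under one set of growth conditions may ignore it under another, probably because some repression survives there. A power calculation built on such a gene describes an effect that isn't present.

Here the expectation suits monolayers, while the samples are tumoroids. The pilot would compare background with background, returning an erratic ratio and a large variance. We might budget for far too many lines, or abandon a workable experiment.

In this lung model, Ezh2 deletion raises Hox expression in monolayers, but leaves it off in tumoroids and tumors. Null tumoroids keep H3K27me3 at Hox promoters, which probably explains the silence, while lineage genes that lose the mark, such as Foxp2, go up.

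I would therefore confirm the knockout by blotting for EZH2 and global H3K27me3, and run the pilot on Foxp2 and other lung-lineage candidates in the day-ten tumoroids. I would inspect raw Ct values first, and record undetectable Hox genes as unexpressed, with no fold change. The replicate number should come from the variance of the paired differences among expressed genes, together with the smallest change worth detecting.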